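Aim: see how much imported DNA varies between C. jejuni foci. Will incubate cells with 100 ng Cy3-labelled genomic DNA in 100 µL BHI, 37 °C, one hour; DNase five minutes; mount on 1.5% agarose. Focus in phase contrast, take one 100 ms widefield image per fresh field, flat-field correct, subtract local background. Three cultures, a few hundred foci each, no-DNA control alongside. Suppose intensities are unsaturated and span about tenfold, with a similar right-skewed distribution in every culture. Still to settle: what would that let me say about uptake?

My camera responds to Cy3, so I first ask whether dye tracks imported DNA. Long fragments from one labelling reaction carry many dyes, which averages out labelling differences. Local quenching and slight defocus could add scatter, but in thin cells lying flat on agarose they are unlikely to create a tenfold range.

Could bleaching create it? I focus in phase contrast and expose each fresh field once for 100 ms. Cy3 should lose little signal, and approximately the same fraction everywhere, whereas explaining this spread would require some foci to lose about 90% while others lost almost nothing. I can dismiss that.

Without uptake, I would expect DNase to remove accessible DNA and leave few cell-associated foci. Protected surface clumps are possible but unlikely to dominate hundreds of foci in each culture, and the no-DNA control covers autofluorescence.

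With that control clean, I can say that detectable foci reproducibly hold widely differing amounts of imported, DNase-protected DNA, spanning roughly tenfold, with many modest foci and fewer large ones. This is a relative measure of what remains after an hour, probably mostly in the periplasm. It does not give molecule numbers, since fragment lengths vary, or measure cytoplasmic entry or transformation.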